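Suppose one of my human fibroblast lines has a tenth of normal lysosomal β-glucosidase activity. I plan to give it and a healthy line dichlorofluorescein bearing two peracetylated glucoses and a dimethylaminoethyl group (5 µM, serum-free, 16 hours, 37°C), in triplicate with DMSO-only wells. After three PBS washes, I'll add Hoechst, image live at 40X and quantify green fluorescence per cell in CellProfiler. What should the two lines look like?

With both phenols capped by glucose, the dye is essentially dark. Esterases will remove the acetates, and the amine will concentrate it in lysosomes. Could trapping alone, or breakdown over 16 hours, light up both lines? Trapped intact probe is still dark, and deacetylation leaves the sugars attached. Aryl glucosides hydrolyse very slowly without an enzyme at lysosomal pH, and fibroblasts have little other β-glucosidase activity, so that background should be too small to hide a tenfold deficit. Residual enzyme working overnight may narrow the ratio, though. Expect bright green perinuclear puncta in healthy cells, much lower fluorescence per cell in the deficient line, and only autofluorescence with DMSO.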